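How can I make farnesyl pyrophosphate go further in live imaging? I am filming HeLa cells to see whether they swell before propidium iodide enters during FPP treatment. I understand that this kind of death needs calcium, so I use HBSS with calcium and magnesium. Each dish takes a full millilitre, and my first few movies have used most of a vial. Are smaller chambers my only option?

Best answer: Smaller chambers help, but change when you add calcium first. It is required for death, yet it can also drop FPP out of solution, so some of your lipid may never reach the cells.

Rinse the dish twice with calcium-free PBS and add 800 µL of 0.9% NaCl containing 2.5 µg/mL propidium iodide. Take baseline images, then mix in 200 µL of 5× FPP in saline. Leave it for 10 minutes, during which nuclei should stay dark. Now add 20 µL of 100 mM CaCl₂, giving about 2 mM, mix gently and start filming immediately.

As a rough guide, P815 cells need three to six times less lipid this way, about 9–12 µg/mL instead of 30–60 in calcium-containing Tyrode's buffer. Your line may behave differently, so try small steps from 6 to 30 µg/mL and check that the cells stay attached. Include FPP-only and calcium-only dishes.

Precipitation is a likely explanation for the saving, but it is unproven. You can test the timing yourself with two saline dishes, adding calcium first to one and last to the other.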